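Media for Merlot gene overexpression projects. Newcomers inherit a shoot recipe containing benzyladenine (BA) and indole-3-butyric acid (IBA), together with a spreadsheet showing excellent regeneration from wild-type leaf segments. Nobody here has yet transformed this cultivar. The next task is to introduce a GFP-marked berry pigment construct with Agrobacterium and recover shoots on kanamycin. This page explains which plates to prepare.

1. Compare media on inoculated segments under kanamycin, because wild-type regeneration can badly overpredict transgenic recovery.
2. Try indole-3-acetic acid (IAA) alongside IBA, each at 0.1–0.5 mg/L in 0.1 increments. One auxin may fail throughout while another works narrowly.
3. Prioritize 2.5 mg/L BA with 0.4 mg/L IAA, but include neighboring doses, since that optimum is tentative.
4. Keep each mixture from preculture through shoot formation, so that you test its ability to make shoots.
5. Count independent fluorescent shoots from about 150 segments per mixture, as successes are rare.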